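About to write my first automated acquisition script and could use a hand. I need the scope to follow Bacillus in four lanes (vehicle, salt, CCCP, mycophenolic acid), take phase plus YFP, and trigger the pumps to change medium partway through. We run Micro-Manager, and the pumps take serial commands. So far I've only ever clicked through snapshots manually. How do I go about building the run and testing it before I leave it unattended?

Build the imaging in Micro-Manager's Multi-Dimensional Acquisition window first, then reproduce it in Pycro-Manager, with pyserial controlling the pumps. Start with five positions per lane every five minutes, hardware autofocus, and 100 to 200 ms of dim YFP excitation, saving directly to disk.

Test the pump commands alone, then call them from an acquisition hook once, after about two hours of steady growth. Log commands, replies and times, and keep Micro-Manager off that serial port. If YFP reports σB, initially image for ten hours after the drugs arrive, since CCCP acts within minutes but mycophenolic acid can take hours to plateau.

Rehearse with the demo configuration, then with dye to measure each lane's arrival delay, and finally with cells for the full duration. Vehicle cells should grow steadily without YFP rising. Before leaving, check medium, waste and disk capacity, disable sleep and updates, and set volume limits on the pumps in case the script crashes.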